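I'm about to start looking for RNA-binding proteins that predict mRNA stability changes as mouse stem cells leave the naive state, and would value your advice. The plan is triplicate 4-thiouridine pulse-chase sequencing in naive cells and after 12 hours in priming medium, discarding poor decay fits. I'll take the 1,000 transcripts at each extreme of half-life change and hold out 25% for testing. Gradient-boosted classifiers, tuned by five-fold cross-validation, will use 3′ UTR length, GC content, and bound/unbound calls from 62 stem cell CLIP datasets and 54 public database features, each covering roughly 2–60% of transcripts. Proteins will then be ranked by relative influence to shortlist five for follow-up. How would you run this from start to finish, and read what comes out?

If your five proteins led nowhere despite good decay fits and test accuracy, I would look first at the ranking, because test accuracy validates the model without checking how credit is divided. Relative influence favours variables with many possible split points, so UTR length and GC content may be inflated. Your protein calls, however, are all binary and each offers one split, so that bias should do little to their order. Coverage does matter: for the same effect per target, a feature covering half the transcripts earns roughly twelve times the gain of one covering 2%. But that mostly reflects real predictive usefulness across more transcripts. Overlapping features can also share credit, which is likelier to shuffle close neighbours than to promote an irrelevant protein over a strong predictor.

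The other possibility is that CLIP calls stand in for abundance, since well-expressed transcripts are more easily called bound. To mislead you, abundance would have to separate stabilised from destabilised transcripts. Noise at low expression tends to feed both extremes, and filtering poor fits reduces it, so I wouldn't expect this to dominate. Comparing baseline expression between the classes will tell you.

I would go ahead. Fit decay identically in both states, rank log half-life ratios among transcripts that pass in both, and set aside your 500 test transcripts before tuning on the other 1,500. Compare test performance with a model using only length, GC content and baseline expression. If binding adds predictive value, rank the proteins, grouping datasets for the same protein, and confirm the leaders by permuting those groups in held-out data. I expect broad agreement at the top, with the last places less certain. Get the direction of each association from the half-life shifts of bound versus unbound transcripts. Read the five as the best predictors across this transcript set, recognising that narrow specialists may be missed, then test causation by depleting each and remeasuring decay.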